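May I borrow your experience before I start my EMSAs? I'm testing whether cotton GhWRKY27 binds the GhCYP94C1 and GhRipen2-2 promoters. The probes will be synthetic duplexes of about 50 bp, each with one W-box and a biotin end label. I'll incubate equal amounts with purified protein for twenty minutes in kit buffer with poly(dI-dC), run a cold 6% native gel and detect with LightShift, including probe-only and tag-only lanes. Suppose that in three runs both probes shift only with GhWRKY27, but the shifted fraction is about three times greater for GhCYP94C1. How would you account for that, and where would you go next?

What catches my eye is that each probe has one W-box, so site number can't explain the difference. WRKY domains recognise TTGAC(C/T), but that last base and the flanking sequence can easily change binding severalfold. Could the protein just be sticking to biotin, or to any DNA? Both probes have the same label and similar length, so that should shift them about equally, and poly(dI-dC) soaks up general DNA binding. With a clean tag-only lane and a reproducible preference, stickiness is a poor explanation.

I'd conclude that GhWRKY27 binds both fragments directly in vitro and prefers the GhCYP94C1 site, probably because of its sequence context. Shifted fraction saturates, so threefold more shift needn't mean exactly threefold tighter binding.

Next I'd titrate the protein for apparent dissociation constants, map the binding with unlabelled wild-type and W-box mutant competitors, and swap the flanks to see whether the preference follows them. Then ChIP-qPCR and a dual-luciferase assay would tell you whether it occupies and regulates these promoters in plant cells.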